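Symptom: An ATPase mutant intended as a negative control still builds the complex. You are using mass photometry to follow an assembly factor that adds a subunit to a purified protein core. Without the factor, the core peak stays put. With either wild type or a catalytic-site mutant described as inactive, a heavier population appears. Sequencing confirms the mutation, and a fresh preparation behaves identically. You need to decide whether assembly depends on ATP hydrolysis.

Most people first run a phosphate-release assay, see almost nothing and conclude that hydrolysis is dispensable. However, a mutant that splits one ATP and retains the products can give the same blank. If each core needs just one event, that mutant can still assemble it. Work through these steps instead.

1. Find out how the mutant was classified. Neither autophosphorylation nor steady-state phosphate release rules out one turnover.

2. Start with cores stalled before subunit addition, for example by withholding the subunit, and confirm that adding it back allows assembly. Complexes purified through the mutant may already be finished.

3. Test both proteins with buffer, ATP and non-hydrolysable AMP-PNP, beginning at 1 mM nucleotide for one hour. From the peak counts, calculate assembled/(assembled + precursor) and compare it with buffer. Take care to distinguish added subunit from bound factor when assigning masses.

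4. Judge the need for hydrolysis from the analogue. If AMP-PNP stimulates assembly, binding probably suffices. If it fails, the question stays open, because it may be a poor mimic in this site.

5. Determine what the mutant holds, which is the direct test of its supposed inactivity. Supply alpha-labelled ATP to the assembly mixture with factor in excess over nucleotide. Denature the entire sample to free bound products, run thin-layer chromatography and calculate ADP/(ADP + ATP). Include wild-type and factor-free controls. If you have a structure, compare the fit of ATP with that of ADP plus a phosphorylated residue.

6. Measure factor departure separately. Reisolate the finished complexes and divide the factor signal by that of a core protein. Accumulation of mutant points to a release defect.

Until these results are available, record that the mutant supports assembly and that repeated turnover appears unnecessary. Leave both binding and a single cleavage as possible requirements. You can drop the concern about hidden cleavage if the mutant is shown to lack nucleotide binding or single-turnover activity.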